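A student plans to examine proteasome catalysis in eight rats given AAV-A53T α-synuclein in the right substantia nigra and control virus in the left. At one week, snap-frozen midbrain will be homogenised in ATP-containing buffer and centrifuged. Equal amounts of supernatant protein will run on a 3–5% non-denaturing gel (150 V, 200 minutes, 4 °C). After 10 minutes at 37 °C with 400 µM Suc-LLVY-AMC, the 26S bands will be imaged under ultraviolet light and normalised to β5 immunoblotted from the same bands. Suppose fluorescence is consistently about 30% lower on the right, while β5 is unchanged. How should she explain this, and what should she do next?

She should conclude that A53T expression is associated with about 30% lower chymotrypsin-like activity per 26S proteasome at one week. Unchanged β5 means that a similar amount of assembled enzyme is present in those bands, so the particles are working less effectively.

Calpains and some other proteases also cleave Suc-LLVY-AMC, which would matter in a whole-lysate assay. Here, however, electrophoresis separates the proteins first. The 26S complexes are roughly 2 to 2.5 MDa, whereas calpains are around 0.1 MDa and migrate elsewhere. Fluorescence read at the β5-containing 26S bands can therefore be assigned to the proteasome. The opposite side of each rat controls for surgery and viral exposure.

She should report the eight paired activity-to-β5 ratios, with the mean reduction and its confidence interval. She can then move on to mechanism and consequence, testing whether α-synuclein associates with the 26S particles and whether ubiquitinated proteins accumulate on the right. Assaying the trypsin-like and caspase-like sites would help distinguish a selective β5 defect from a general restriction of substrate entry.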